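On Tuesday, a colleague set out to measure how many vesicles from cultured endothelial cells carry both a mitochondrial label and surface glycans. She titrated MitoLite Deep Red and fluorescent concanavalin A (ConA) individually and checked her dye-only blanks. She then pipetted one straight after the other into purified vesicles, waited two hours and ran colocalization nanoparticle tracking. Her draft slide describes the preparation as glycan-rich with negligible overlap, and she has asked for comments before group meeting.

Pipetting one dye straight after the other gave MitoLite essentially no time alone with the vesicles. Sharing the whole incubation with ConA can remove almost all of its signal, and the overlap goes with it. Distinct targets offer no guarantee against this, and neither blanks nor individual titrations test for it.

She should hold the slide and divide one preparation into five conditions: no dye, each dye alone, both together, and MitoLite followed by ConA. For the last, she can try an hour of MitoLite at room temperature in darkness, then another hour with ConA added and no wash. Volumes, concentrations and each dye's exposure should match as closely as possible.

The deciding number for each channel is retention: (fluorescent/scatter concentration with both dyes) ÷ (fluorescent/scatter concentration with that dye alone). Staggering should preserve roughly two thirds or more of the MitoLite positives, although experience is confined to two vesicle sources. A deficit beyond replicate variation calls for less ConA or a longer delay. She can then quote overlap against each channel separately.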